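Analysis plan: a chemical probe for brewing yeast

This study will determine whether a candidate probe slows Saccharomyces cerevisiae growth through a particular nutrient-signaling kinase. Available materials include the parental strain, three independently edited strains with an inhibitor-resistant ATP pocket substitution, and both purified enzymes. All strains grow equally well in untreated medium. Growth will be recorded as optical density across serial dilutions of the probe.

Growth reflects the whole signaling network, so a strain with a half-active kinase can appear normal by relying on another. A probe that inhibits both may then leave the EC50 unchanged or lower it. We will therefore not treat absent resistance alone as off-target action.

We will first compare the uninhibited enzymes on a separate substrate, correcting for enzyme amount, and screen paralogs and coexpressed pathway kinases for probe sensitivity.

Every growth run will include the probe, a selective inhibitor of the suspected backup, and a second target inhibitor verified to spare both the backup and the mutant enzyme. Cycloheximide will control for general drug sensitivity.

The endpoint will be R = EC50(edited)/EC50(parental), with intervals calculated on the log scale across independent runs sufficient to resolve 1.5-fold differences.

Resistance restricted to target inhibitors will support on-target action. Sensitization restricted to the probe and backup inhibitor will be reported as probable compensation, without validating the target. An unshifted curve with a weakened enzyme will be called inconclusive. Since precedent for such compensation is slight, we will test whether restoring full kinase activity reverses any sensitization.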